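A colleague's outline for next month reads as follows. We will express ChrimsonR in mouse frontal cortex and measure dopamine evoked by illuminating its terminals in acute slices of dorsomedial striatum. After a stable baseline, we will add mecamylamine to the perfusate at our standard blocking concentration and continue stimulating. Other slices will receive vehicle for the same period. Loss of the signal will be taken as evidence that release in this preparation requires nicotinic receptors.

This plan is sound, and you should expect nicotinic blockade to abolish the response.

There is a known difficulty with mecamylamine and this pathway, but it concerns intraperitoneal dosing in awake mice. There, 10 mg/kg leaves the optogenetic dopamine response about as large as before, while infusing the drug where the signal is recorded removes more than half. Anyone relying on the injection would probably overlook a nicotinic contribution.

Your drug goes into the solution flowing over a slice. It is already being applied directly to the tissue you record from, at a concentration you set, so there is no systemic negative to follow up. Your conclusion is also properly confined to that preparation.

Hold the light intensity and stimulus interval constant, and allow the drug effect to level off before measuring it. Normalize each slice to its own baseline, then compare with the vehicle slices at the same elapsed time so that rundown is not counted as blockade. Go ahead with bath application as written.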